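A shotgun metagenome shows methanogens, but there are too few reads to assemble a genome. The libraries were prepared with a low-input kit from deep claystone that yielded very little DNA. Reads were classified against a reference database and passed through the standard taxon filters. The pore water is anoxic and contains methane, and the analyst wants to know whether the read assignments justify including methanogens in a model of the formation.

The assignments alone do not justify it. Shotgun libraries capture DNA introduced during extraction just as amplicons do, and extraction blanks can contain methanogens and other archaea. Filters based on published contaminant lists let them through because the lists derive chiefly from bacterial surveys. Agreement with pore water chemistry leaves that gap open.

1. Gather field, drilling fluid, extraction, and no-template library controls. Sequence them even if their DNA is unmeasurable.

2. Above all, make sure the controls can reveal archaea. Use the samples' library preparation and the same database. An earlier blank checked by bacteria-specific PCR does not count.

3. Compare unfiltered methanogen reads in samples and controls, examining counts, prevalence, and single-nucleotide differences wherever coverage overlaps. Sharing with laboratory blanks suggests entry at the bench. Sharing only with field controls suggests entry during collection. Avoid judging by filtered percentages, since removing a fraction f of reads inflates the rest by 1/(1 − f).

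4. Investigate matches before deleting them. A methanogen-rich library on the same plate or run can leak into blanks through aerosols or index errors. Inspect discarded genera too, because poor reference matches may be misclassified residents.

5. Cross-check with a second method, such as SourceTracker with the controls as sources, remembering that its "unknown" fraction can hold unsampled contaminants. Seek support from independent extractions, cultures, or genomes from deeper sequencing.

6. Enter methanogens in the model as probable residents if they recur in rock and are absent from suitable controls. Flag them as possible contaminants if controls contain comparable amounts. If controls are missing, record their origin as unresolved and sequence leftover reagents from the same lots as a partial remedy.

How often methanogens enter blanks, and from where, is not established, and no abundance threshold is known to be safe. The signal may be real, so test it against your own controls.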